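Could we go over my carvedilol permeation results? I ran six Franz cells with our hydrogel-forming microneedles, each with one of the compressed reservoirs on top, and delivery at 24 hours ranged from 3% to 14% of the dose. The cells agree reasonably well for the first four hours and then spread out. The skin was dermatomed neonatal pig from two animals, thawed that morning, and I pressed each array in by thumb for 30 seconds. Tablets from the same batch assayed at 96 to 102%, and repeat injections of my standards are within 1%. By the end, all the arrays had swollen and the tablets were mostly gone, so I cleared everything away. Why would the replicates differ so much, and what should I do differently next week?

My best bet is uneven contact as the arrays swell. Thumb pressure gives variable depth, and shallow needles can deliver at first, then back out. Your tablets and HPLC look fine, but a vanished tablet doesn't mean delivery, because carvedilol can precipitate in the gel.

I'd tackle the causes in this order:

1. Standardise contact. Apply about 30 N for 30 seconds with an applicator or texture analyser, then leave the same weight, around 5 to 10 g, on each patch.
2. Control wetting. Centre each tablet on 20 µL of water and seal the donor and sampling arm.
3. Check the receptor. Degas it and look for bubbles under the skin at every sample. Confirm that solubility is around ten times your highest expected concentration, adding solubiliser if needed.
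4. Match the skin. Measure thickness, screen by electrical resistance or water loss, and balance animals across groups.

First, replot your existing data by pig. Two clusters implicate the skin, abrupt plateaus suggest lifting or bubbles, and sudden jumps suggest leaks.

Next week, photograph each patch before dismantling, then extract the tablet residue, array and skin separately. Drug left on top indicates poor dissolution, drug in the array suggests precipitation or lost contact, and drug in the skin points to poor clearance into the receptor.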